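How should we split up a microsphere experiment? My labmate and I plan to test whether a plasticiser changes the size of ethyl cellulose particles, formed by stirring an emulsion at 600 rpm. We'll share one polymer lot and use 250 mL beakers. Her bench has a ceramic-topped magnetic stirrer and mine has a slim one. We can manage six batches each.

Best answer: Watch for anything that stays the same within a set of repeats but changes between sets. Scatter only reflects the steps you actually vary. Geneticists meet this when sizing long DNA repeats: remeasuring one PCR product tests the detector, while a fresh reaction can move the peaks, possibly because few molecules get copied.

Repeating batches on your own stirrer leaves a similar blind spot. If you take the plasticised batches and she takes the controls, a hardware difference could pass for either swelling or shrinkage.

In PEG-PLGA preparations, changing stirrer model at the same rpm can shift mean diameter by roughly a third. The evidence is slight, the reason unmeasured, and your polymer needs its own check. Identical displays, consistent batches and rpm arithmetic won't provide one.

Make the stirrer a design factor. Each of you should prepare three batches with plasticiser and three without, using matched bars. Analyse log mean diameter by formulation, stirrer and their interaction, and look for the plasticiser effect within each stirrer.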